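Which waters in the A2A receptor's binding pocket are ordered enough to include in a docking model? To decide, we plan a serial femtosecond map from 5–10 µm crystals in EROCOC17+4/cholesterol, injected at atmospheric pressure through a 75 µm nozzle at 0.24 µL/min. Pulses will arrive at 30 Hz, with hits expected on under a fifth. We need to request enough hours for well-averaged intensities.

Hold the injector at 4 °C instead of the habitual 20 °C. Weak water peaks need precise intensities, which come from averaging many partial measurements:

measurements = frames × indexed patterns per frame × measurements per pattern.

Cooling almost doubles the middle factor, even though hits index less often. The total, however, grows by only about a third, with resolution unchanged. The time needed to reach your target is therefore the warm estimate divided by 4/3, and halving it would leave you short. Request about three quarters of the warm collection time, plus setup, and collect cold.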